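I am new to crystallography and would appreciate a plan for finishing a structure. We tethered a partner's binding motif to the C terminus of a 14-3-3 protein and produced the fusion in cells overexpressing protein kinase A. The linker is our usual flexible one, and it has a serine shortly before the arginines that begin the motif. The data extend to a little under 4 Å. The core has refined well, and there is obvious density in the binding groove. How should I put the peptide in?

The serine just ahead of your arginines is the detail to watch. Seen from the opposite direction, it looks like an ordinary kinase site. It can apparently be phosphorylated and held backwards by 14-3-3, with its phosphate exactly where you expect the partner's. Copying a standard complex could therefore give you the wrong residue and direction. The intended site is still a sensible first guess, as the evidence for reversal is slight.

Let the tether decide. Number all tail serines and threonines from the conserved C-terminal tryptophan. In a map made before adding peptide, trace from that tryptophan to the pocket, trying every neighboring subunit and symmetry copy. Residue n can reach roughly 3.5 × n Å, alpha carbon to alpha carbon, so distance can rule out early sites. To argue against the later site, you need continuous density with too little room for its intervening residues.

For each groove, refine the possible sites in both orientations with matching settings, then inspect omit density, connectivity and bulky side chains. If they look equally good, report that and retain only supported backbone and phosphate.

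Mass spectrometry will locate phosphates without telling you which one binds. The stronger check is to see whether the density changes with a linker containing no serine or threonine, which is also the design to use from now on.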